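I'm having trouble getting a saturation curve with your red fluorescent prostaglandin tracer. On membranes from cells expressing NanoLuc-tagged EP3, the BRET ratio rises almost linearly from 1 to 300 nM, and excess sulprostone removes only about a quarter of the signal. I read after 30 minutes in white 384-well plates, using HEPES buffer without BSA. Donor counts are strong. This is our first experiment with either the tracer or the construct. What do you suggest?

Your signal is most likely dominated by nonspecific BRET from lipophilic tracer collecting in the membrane near the donor. I'd add 0.1% fatty-acid-free BSA to the assay buffer and tracer dilutions. First, though, subtract the sulprostone values at each concentration you have, since the displaceable quarter may already show saturation.

1. Reduce the background. Compare 0, 0.1 and 0.5% BSA at 10, 30 and 100 nM tracer, each with and without 10 µM sulprostone, in non-binding plates with matched solvent. Choose the best specific window, bearing in mind that albumin also binds tracer and can raise the apparent Kd. Then repeat the curve from 0.1 to 300 nM with paired nonspecific wells.
2. Favour high-affinity binding. A prostaglandin tracer is likely to be an agonist and may bind uncoupled EP3 weakly. Include 5 to 10 mM MgCl2, keep sodium low and omit GTP. Suspect this if the subtracted curve is still linear.
3. Check equilibration. Read at 30, 60 and 120 minutes, adding furimazine shortly before each read in separate wells, and use the time at which specific binding levels off.
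4. Verify the construct. Strong donor counts only demonstrate active NanoLuc. The tag should be on the extracellular N terminus, and sulprostone should inhibit forskolin-stimulated cAMP in these cells with nanomolar or better potency.

The quickest check that the displaceable signal is real is a sulprostone titration against about 30 nM tracer. Displacement in the nanomolar range, reaching the same floor as an unrelated EP3 antagonist such as L-798,106, supports receptor binding.

If the receptor functions but the window stays poor, try intact cells or a fresh membrane preparation with coexpressed Gi. I'd try cells first, because some prostanoid receptors bind tenfold or more weakly after membrane disruption, which could put saturation beyond 300 nM. This varies between labs and may not hold for EP3, so run cells and membranes side by side, and stay with cells if only they saturate. Please also send us the tracer lot, filter settings and raw counts from both channels so we can help assess the tracer itself.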